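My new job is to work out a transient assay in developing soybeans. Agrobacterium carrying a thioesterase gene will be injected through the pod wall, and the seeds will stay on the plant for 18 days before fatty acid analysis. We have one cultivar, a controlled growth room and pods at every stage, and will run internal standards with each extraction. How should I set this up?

Uneven lipid recovery needn't trouble me, as the internal standards will correct for it.

The open choice is how young a seed to injure, given that it must then go on growing. Earlier treatment leaves more oil to change, but may leave fewer living seeds, conceivably because tissue in active division tolerates injury badly. If I simply picked the smallest injectable pods, I might lose them and dismiss a workable assay.

My guide is castor, where seeds injected 20–30 days after pollination almost all abort within 20 days. About 40 days, when oil synthesis peaks, works best, though 50–60% are lost even with a dilute suspension and a vent hole. Soybean stores its oil in cotyledons and keeps its own schedule, so it needs its own test. I'll tag flowers, inject before filling, early in filling and at mid-fill, and count expressing survivors on day 18. The youngest stage that supplies enough will become the protocol.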